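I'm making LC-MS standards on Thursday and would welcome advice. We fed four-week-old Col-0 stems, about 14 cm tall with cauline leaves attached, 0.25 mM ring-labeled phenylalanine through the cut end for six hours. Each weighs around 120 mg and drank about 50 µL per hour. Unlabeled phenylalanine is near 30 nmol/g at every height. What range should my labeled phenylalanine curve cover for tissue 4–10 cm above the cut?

Whatever reaches that tissue has first passed through the lignifying base, which appears to pull phenylalanine from the xylem and consume it. Free label above the first 2 cm ends up roughly 20–30 times lower than at the base. Your even unlabeled pools reflect the plant's own metabolism and say little about delivery.

Your stems absorbed 75 nmol each, or about 625 nmol/g, but that is only a ceiling on the average. Subtracting normal lignin demand won't rescue the estimate, because feeding seems to raise consumption and much of the label goes untraced. Expect tens of nmol/g at the base and about 3 in your samples.

1. Prepare standards equivalent to 0.2, 0.5, 1, 3, 10, 30 and 100 nmol/g fresh weight.
2. Cover tens of nmol/g for unlabeled phenylalanine.
3. Rinse and extract consecutive 2 cm pieces from a few fed stems.
4. Run the basal extract and take one-twentieth of its value as your provisional center.
5. Adjust using the upper extracts, since the ratio rests on limited evidence and may shift with dose or duration.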